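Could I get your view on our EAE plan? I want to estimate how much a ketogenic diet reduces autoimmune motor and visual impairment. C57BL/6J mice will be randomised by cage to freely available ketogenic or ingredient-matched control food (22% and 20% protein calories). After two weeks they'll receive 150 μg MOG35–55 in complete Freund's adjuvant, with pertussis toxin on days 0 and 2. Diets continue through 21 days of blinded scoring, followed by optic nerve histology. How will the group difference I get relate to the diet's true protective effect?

Let's follow what else each component could do, starting with the food. Ketogenic formulas often restrict protein, which can itself dampen immunity. Here we have 22% against 20% with matched ingredients, so that explanation has little room. Free feeding also avoids imposed calorie restriction. Fatty food can differ in texture and accessibility, but keeping both diets within reach of weak mice handles that.

Next, could two weeks of ketosis stop the immunization from taking? Ketones can moderate inflammatory signalling, but to mislead us the diet would have to largely abolish the response to MOG. We are giving a substantial peptide dose in a mycobacterial oil depot, backed by pertussis toxin, to well-nourished mice. That is a strong stimulus, and dietary fat has no evident way to inactivate those injected reagents. Failed priming is therefore unlikely. A partial reduction in pathogenic T-cell activity would be part of the preventive effect we want to measure. A MOG recall assay could locate the mechanism, but our estimate doesn't depend on it.

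We should therefore expect the group difference to be a fair estimate of the diet's protective effect in this model, with cage as the experimental unit. It applies to a diet begun before induction and followed through day 21, rather than to treatment of established disease. The scores measure motor protection, while histology measures optic nerve protection, which supports a visual benefit without directly measuring sight.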